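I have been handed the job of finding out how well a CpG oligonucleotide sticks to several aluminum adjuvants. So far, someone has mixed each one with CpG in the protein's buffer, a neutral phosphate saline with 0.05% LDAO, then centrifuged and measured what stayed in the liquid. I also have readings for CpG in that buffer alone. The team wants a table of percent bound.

Before anything else, I need to compare aluminum-free CpG with and without LDAO, using the same incubation and spin as the samples. Recovery is the supernatant concentration with detergent divided by that without, each read against its own blank.

Why won't the existing control do? At 0.05%, LDAO can deplete unbound CpG even at neutral pH and physiological salt, probably because its protonated fraction precipitates the oligonucleotide. That control may have lost CpG while looking perfectly clear, and dividing by it could push my estimates either way. The evidence is limited and labs disagree, so my own tubes must settle this.

If recovery is low, I will omit ingredients one at a time to confirm the cause, then lower the LDAO. Only once recovery is complete within replicate error will I add aluminum and tabulate 1 − (sample concentration/control concentration).

I also want each adjuvant's zeta potential without CpG. Wherever a negative surface seems to bind part of the dose, my first suspicion should be detergent incompatibility.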